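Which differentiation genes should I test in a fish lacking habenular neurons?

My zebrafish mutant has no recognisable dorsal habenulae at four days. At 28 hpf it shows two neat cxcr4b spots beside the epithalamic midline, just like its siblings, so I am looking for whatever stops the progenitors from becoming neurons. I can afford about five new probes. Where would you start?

Best answer: Those spots arise because pineal projection neurons, sitting either side of the midline, also express cxcr4b. At 28 hpf the habenular contribution is a few left-sided cells or nothing, so your mutant could lack progenitors entirely and still match its siblings.

Before buying probes, repeat cxcr4b near 36 hpf, counterstain to locate the pineal, and score only the habenular tissue flanking it. The timing is approximate, so check that virtually every sibling is positive. Follow with brn3a at 48 hpf. Pursue differentiation genes if cxcr4b is normal but brn3a falls. If both are missing, investigate progenitor formation.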